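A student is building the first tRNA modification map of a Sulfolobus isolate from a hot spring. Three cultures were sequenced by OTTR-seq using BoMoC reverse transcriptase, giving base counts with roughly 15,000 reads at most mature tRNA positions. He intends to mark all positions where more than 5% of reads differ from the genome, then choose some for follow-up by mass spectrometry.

**1. Which of his marks are most likely to waste follow-up effort?**

Those at G and C just above 5% are the most doubtful. These bases often reach that level without apparent modification, and they make up most of a GC-rich tRNA.

**2. Would a significance test or agreement among the cultures protect him?**

Neither is enough. Background differs from site to site, so at this depth a noisy unmodified G tests significantly above even the G background. The error is systematic and returns in each culture.

**3. What rule should he apply?**

He should demand **more than 10% at G or C and more than 5% at A or U**, together with Benjamini–Hochberg adjusted p < 0.05. For k mismatches in n reads, p = BetaCDF(t; k + 1, n − k + 1), where t is the 75th percentile of rates for that reference base. Weaker significant sites remain moderate-confidence candidates. These empirical cutoffs have no independently measured error rate, so he should plot each base's rates and raise its cutoff if much of the background exceeds it.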